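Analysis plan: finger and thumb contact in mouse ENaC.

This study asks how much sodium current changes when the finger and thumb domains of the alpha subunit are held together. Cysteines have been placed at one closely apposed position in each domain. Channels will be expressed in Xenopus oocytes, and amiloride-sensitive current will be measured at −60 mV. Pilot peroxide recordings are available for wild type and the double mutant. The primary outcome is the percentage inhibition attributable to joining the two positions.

The primary estimate will come from the oxidant that least disturbs wild type and both single mutants, with 1 µM copper sulfate for about 40 seconds as the first candidate. The pilot comparison is insufficient because peroxide can suppress current through one unpaired cysteine, inflating an estimate normalized only to wild type. Brief copper exposure can link a pair without that loss. Support comes from just one pair, so all three controls will be checked here, beginning with wild type.

A response will count as linking if it is specific to the double mutant, persists after washout and reverses during one minute of 10 mM DTT.

Separate oocytes of all four constructs will receive 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. Any DTT-resistant loss in a single mutant beyond that of wild type will be classified as a side reaction.

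For each reagent, R will denote post-treatment current divided by baseline. Inhibition will equal 1 − R_double / R_expected, where R_expected = R_finger × R_thumb / R_wildtype. Because this adjustment assumes independence and is approximate, large corrections will be checked against the other reagent. Conclusions will concern whole-cell current only.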